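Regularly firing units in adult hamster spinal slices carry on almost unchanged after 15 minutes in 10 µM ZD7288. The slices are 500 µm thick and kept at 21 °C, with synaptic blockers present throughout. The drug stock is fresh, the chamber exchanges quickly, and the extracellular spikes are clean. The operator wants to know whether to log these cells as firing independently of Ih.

The exposure is too short to decide. In thick, cool tissue, near-total Ih block can require 70–90 minutes despite rapid bath exchange. Repeat with 90 minutes of drug, measure firing over the last five, and run a vehicle control of equal length.

This duration is only thinly supported, so verify it in hamster tissue. At matching depth, temperature and flow, voltage-clamp Ih during wash-in and plot 1 − I(t)/I(baseline). Use the time at which it plateaus near one. Unchanging firing does not show that block is complete.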